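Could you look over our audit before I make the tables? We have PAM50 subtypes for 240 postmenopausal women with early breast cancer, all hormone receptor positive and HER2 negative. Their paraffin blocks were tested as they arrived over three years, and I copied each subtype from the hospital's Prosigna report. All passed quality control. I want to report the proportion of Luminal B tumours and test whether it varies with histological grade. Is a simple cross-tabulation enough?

Yes, use the subtypes as reported. The thing to establish with PAM50 is where the centring reference came from. When analysts take gene medians from a random subset of their cohort, tumours nearly tied between centroids can flip, and around 5% of calls depend on the draw. That situation calls for a second classification, centred on the unweighted average of the within-subtype means.

Your calls came from Prosigna, which processes each specimen with a fixed algorithm and fixed reference values. No subset was drawn, and no patient's result depends on who else entered the audit, so there is nothing to recentre.

1. Check your transcription against the reports and keep one tumour per patient.
2. Give the Luminal B proportion with a 95% Wilson confidence interval, overall and for each grade.
3. Cross-tabulate Luminal B status against grade and apply a chi-squared test, or Fisher's exact test if expected counts are small.
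4. Name the assay and the criteria for ordering it, since your proportions describe only women selected for testing.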